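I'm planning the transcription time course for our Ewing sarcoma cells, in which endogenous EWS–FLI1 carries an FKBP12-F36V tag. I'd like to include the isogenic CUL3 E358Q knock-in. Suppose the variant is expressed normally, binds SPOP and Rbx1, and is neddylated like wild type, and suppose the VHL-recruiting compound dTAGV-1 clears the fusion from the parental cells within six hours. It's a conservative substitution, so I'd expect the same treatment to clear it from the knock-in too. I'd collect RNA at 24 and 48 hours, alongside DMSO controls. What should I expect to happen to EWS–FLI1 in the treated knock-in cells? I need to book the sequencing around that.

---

The first thing to settle is whether CUL3 lies on the route your compound uses. dTAGV-1 brings the tagged fusion to VHL, which works with elongins B and C, CUL2 and Rbx1. CUL3 isn't part of that ligase. That is a better reason for optimism than the conservative substitution, since replacing glutamate with glutamine removes a charge and can matter at an interface.

Could the variant interfere with neighbouring ligases anyway? Cullins share Rbx1, the neddylation enzymes, CAND1 and the COP9 signalosome, so a mutant that hoarded one of them might weaken CUL2. But yours has normal abundance, Rbx1 binding and neddylation, and it is expressed from its own locus. Those facts leave little reason to suspect that it traps shared machinery.

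Next I would consider the amount of substrate. SPOP and CUL3 can contribute to normal turnover of the fusion, and binding SPOP doesn't prove that ubiquitin transfer is intact. The knock-in could therefore start with more EWS–FLI1. Still, the degrader acts catalytically, and your first collection comes at four times the interval needed for parental clearance, so a moderately larger pool should be gone by then. Rebound by 48 hours would require the cells to exhaust or expel the compound, and nothing here suggests that an isogenic line at similar density would do so faster than its parent. Any baseline difference in transcription is covered by comparing each line with its own DMSO control.

I expect, with fairly high confidence, that EWS–FLI1 will be cleared in the treated knock-in much as in the parental cells and remain depleted at both collections. Book the sequencing for 24 and 48 hours as planned, and keep the usual parallel lysates to document depletion in the samples you submit.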